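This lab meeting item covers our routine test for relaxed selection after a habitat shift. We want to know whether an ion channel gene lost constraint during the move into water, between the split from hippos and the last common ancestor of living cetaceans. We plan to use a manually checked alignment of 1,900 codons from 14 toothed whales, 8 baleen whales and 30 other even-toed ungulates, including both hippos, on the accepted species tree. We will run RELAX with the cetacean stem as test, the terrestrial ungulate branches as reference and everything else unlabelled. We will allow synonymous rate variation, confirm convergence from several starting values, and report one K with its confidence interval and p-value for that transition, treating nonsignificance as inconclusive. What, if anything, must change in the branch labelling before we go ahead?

Our question concerns the interval between the hippo split and the last common ancestor of living cetaceans, so we should first check that our test branch spans it. With both hippos on one side, and both toothed and baleen whales on the other, the sampling fixes both ends correctly.

Should we add the crown cetaceans to gain power? A single branch may carry few substitutions, even across 1,900 codons, and relaxation beginning late on the stem could be diluted by earlier constraint. But adding the crown would make K largely describe evolution in animals that were already aquatic. We would get a tighter answer to a different question. Reporting the interval and treating nonsignificance as inconclusive already deals honestly with limited power.

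Could the reference be contaminated by aquatic life? Hippos are the obvious worry, but we have specified terrestrial branches, which leaves the semiaquatic hippo lineage out. The other ungulates give us a broad baseline. Nor do hippos belong in the test set, since their branches lie outside our interval.

Could the unlabelled branches leak into the comparison? With test and reference both explicitly assigned, RELAX fits the remainder with a separate nuisance distribution. Those sequences still help us infer the states at each end of the stem, without their own selective regimes being counted in either set.

Finally, could we mistake an artefact for relaxation? Misalignment, variable synonymous rates and poor optimisation can all distort a single-branch estimate, but the manual check, rate model and repeated starts address them, and relabelling would cure none of them.

Nothing in the labelling needs to change, so we should go ahead as planned. We can be highly confident that it matches our question, although we should expect a fairly wide interval and cannot predict the direction of K. A value significantly below one would support relaxed selection on the stem relative to terrestrial ungulates.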